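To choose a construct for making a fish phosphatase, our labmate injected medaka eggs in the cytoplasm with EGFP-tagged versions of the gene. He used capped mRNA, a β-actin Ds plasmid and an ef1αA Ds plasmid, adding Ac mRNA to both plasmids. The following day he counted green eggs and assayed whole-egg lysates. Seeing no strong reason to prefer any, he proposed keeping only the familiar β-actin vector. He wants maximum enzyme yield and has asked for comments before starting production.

His proposal would throw away the construct most likely to win. A near tie is normal after cytoplasmic injection and does not predict what happens in yolk. There, ef1αA typically delivers some 3.5 times as much activity, whereas mRNA changes little and β-actin drops to around a fifth of the ef1αA level. Poor transfer from yolk to embryo is no objection, because both end up in his tube. His counts of green eggs cannot settle the matter either, since they stay high regardless of yield.

We recommend injecting 2–4 nL into the yolk of one-cell eggs, using the ef1αA Ds plasmid at 10 ng/µL together with 100 ng/µL Ac mRNA. Increasing the batch by 25% will cover the modest rise in mortality. He should grow the eggs for a day at 28°C and lyse the fluorescent ones with the yolk retained.

This ranking has not been widely tested. Before retiring any construct, he should run all three at both sites and compare phosphatase activity per unit of protein, subtracting the background of uninjected eggs.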